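How can dividing cells escape a label for division? Zebrafish larvae regrow sensory hair cells after a day of gentamicin damage, yet a DNA replication label given afterwards may mark no extra cells. The precursors probably copy their DNA during the exposure. Any response that starts with its trigger may be over before observation begins.

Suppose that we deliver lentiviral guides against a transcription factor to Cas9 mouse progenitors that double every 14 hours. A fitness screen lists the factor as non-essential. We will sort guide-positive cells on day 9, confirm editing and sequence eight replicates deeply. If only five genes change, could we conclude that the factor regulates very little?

Here too, a long unwatched interval follows the trigger, giving an early difference time to disappear.

| Part | Larvae | Progenitors |
|---|---|---|
| Trigger | Hair cell damage | Loss of the factor |
| Early event | DNA replication | Shift in target RNAs |
| Late observation | Label after washout | Day 9 harvest |
| False inference | No division | Few targets |

The match is in timing only. In the pool, cells that retain function may overtake the knockouts, or the knockouts may compensate. Either would shorten the target list.

**What to conclude.** The result would be inconclusive. In a dividing edited pool, a large response can appear on days 3–5 and vanish by about day 7, even with sorted cells and a non-essential gene. Confirmed editing and deep sequencing cannot exclude this.

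**What to do.** Findings differ between laboratories, so test your own line. Repeat on days 3, 4 and 5 with time-matched controls, measuring frameshifts or protein loss each time. If you can afford only one harvest, choose day 4, or day 2 for an essential gene.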